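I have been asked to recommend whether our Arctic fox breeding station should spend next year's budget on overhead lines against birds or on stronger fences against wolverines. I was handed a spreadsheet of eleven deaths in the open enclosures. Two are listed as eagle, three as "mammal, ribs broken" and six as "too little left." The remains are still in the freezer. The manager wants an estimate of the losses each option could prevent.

I should reexamine the carcasses, mouths first, before costing anything. Eagle kills could be hiding among those six unknowns, because feeding destroys wounds while feathers bitten from an attacker can remain behind the teeth. The three mammal entries are doubtful too, since eagles sever ribs as they eat. I need to look for tooth marks, and even those may reflect only scavenging.

For each head, I will record jaw position and search back to the throat. Any feathers get photographed in place, removed with clean forceps, stored dry on their own and sent for identification. Then I will swab wounds for DNA and skin the upper neck and shoulders, however sound the skull looks.

Talon punctures with hemorrhage go down as eagle. Eagle feathers in the mouth, with nothing implicating another killer, go down as probable. Feeding damage alone stays undetermined, and an empty mouth cannot clear the eagles.

The evidence behind this is too thin for a correction factor. I will check any station footage, cost both options with and without the probable cases, and tell the manager if that changes the choice.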